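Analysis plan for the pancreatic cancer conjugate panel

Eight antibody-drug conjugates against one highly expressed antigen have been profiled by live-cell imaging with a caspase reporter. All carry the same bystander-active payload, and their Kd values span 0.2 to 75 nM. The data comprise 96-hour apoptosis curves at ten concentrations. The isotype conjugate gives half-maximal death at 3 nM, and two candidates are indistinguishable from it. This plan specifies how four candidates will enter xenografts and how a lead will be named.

Eligibility will depend on internalization, conjugate quality, and specific cell binding after conjugation, titrated well above Kd. No apoptosis threshold relative to isotype will apply. At the background midpoint of 3 nM, estimated occupancy, C/(C + Kd), is only about 4% for a 75 nM binder. Imaging therefore records nonspecific death before such an antibody engages, although it may penetrate tumors better and circulate longer than tight binders. Apoptosis curves, including antigen-negative controls, will be reported descriptively.

The four entrants will span the eligible affinities and epitopes. They and the isotype will be given at equimolar doses with matched loading, descending about threefold until responses diverge, since high doses mask differences.

The primary endpoint will be tumor control through week seven at the reduced doses. The lead must outperform isotype in animals and be acceptably tolerated.

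Because support for a moderate-affinity advantage is limited, we will test its explanation by staining tumors for human IgG at 48 hours and sampling plasma for at least three weeks.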